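**Transferring peptides to bacterial display**

Two healthy single-tagged yeast strains seem to promise a healthy double. Yet tagging both Arg2 and Arg5,6, enzymes of arginine synthesis, can prevent growth unless arginine is supplied. Their assembly possibly withstands one disturbance but not two.

Similarly, a FLAG-tagged peptide accepted by one ring-forming enzyme can go uncyclised by another, ProcM, perhaps owing to the tag's charge. Changing to the more neutral HA tag can restore ring formation.

A tag's good record in one combination does not guarantee the next.

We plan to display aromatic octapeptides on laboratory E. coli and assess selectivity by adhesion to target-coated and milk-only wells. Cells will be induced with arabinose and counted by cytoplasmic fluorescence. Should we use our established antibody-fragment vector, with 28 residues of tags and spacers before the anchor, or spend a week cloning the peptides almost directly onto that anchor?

The vector's success with antibodies resembles the healthy single-tagged strain or the tolerant enzyme. An aromatic octapeptide makes a new combination. While those examples lose function, this one might gain stickiness, causing us to reject selective peptides.

That happens on phage p3, where a hydrophobic peptide plus an antibody phagemid's long tagged linker can bind blocked wells despite clean control clones. The cause is unknown. Prefer the second route, but verify it, because the effect is unproven on bacteria and their surface may restrict access.

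1. Join peptide to anchor with three alanines and no tags.
2. Compare a few candidates in both formats at matched cell numbers and display levels, on both surfaces, with peptide-free controls.
3. Lengthen the spacer only if target binding disappears.
4. Call no peptide nonspecific until it has been tested on the minimal spacer.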